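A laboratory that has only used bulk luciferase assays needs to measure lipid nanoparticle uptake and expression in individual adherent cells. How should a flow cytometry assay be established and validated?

The simplest approach is EGFP mRNA in particles carrying about 0.2 mol% DiD, which reports uptake and expression together. Cy5-labelled mRNA tracks the cargo more directly but can translate less well.

Treat subconfluent 96-well cultures with 3 to 300 ng mRNA per well in complete medium. At 4 and 24 hours, wash, trypsinize, add DAPI and collect 10,000 live singlets, reporting percent positive and median fluorescence. Include untreated cells, single-colour controls and a commercial transfection reagent. A 4 °C incubation estimates surface binding, since DiD alone does not prove internalization.

For validation, confirm that labelling leaves size and potency unchanged, check internalization by microscopy, and repeat on three days with fixed settings and a reference batch, aiming for replicate CVs below 15%. Mean GFP should rank formulations much as luciferase did.

Back-gate DiD-positive, GFP-negative cells onto scatter, since LNPs can produce damaged, low-forward-scatter cells that mimic failed endosomal escape. Report these separately. Fixable viability dyes may miss some, so check the live gate against propidium iodide/Annexin V on LNP-treated cells.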